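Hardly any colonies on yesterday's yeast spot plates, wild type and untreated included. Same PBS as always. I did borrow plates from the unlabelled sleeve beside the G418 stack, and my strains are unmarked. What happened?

Those borrowed plates very likely contain G418. Unmarked strains have no resistance to it, so it would wipe out everything, including the untreated wild type, and the sleeve's location fits.

If they've only had one night, though, leave them at 30°C for another day or two. Single yeast colonies usually need about two days, although the densest spots should already show a visible film on YPD.

To settle it, streak your wild type and any kanMX strain on one plate from that sleeve and on one you know is plain YPD. You should be able to read them in one to two days:

- If the kanMX strain grows on both and the wild type only on YPD, the sleeve is G418.
- If both grow only on YPD, the plates contain another drug, lack a nutrient your strains need, or were made wrongly. Either way, don't use them.
- If both grow on both, the plates are fine. Check the incubator temperature, the dilution arithmetic and the starting cultures, and spot some undiluted culture next time.

It's also worth asking who poured the sleeve, as that may answer it in a minute. Your usual PBS is an unlikely culprit.

I wouldn't wait for the test before repeating. Start fresh overnights today and use labelled or freshly poured YPD, dried until a 5 µL spot soaks in within a few minutes. If you still have the untreated suspensions, spotting them on good plates is a useful check that the cells were alive, but redo any treatment from scratch, because survival can change during storage.

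Don't score the few colonies that did appear or save them as survivors, since they may be spontaneous resistant cells, background growth in dense spots, or contaminants. Mark the sleeve as suspected G418 so it doesn't catch the next person.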